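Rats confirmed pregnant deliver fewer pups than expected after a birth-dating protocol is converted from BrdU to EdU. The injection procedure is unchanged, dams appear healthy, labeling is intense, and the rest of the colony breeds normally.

The most likely cause is EdU toxicity to the fetuses, especially if the BrdU dose was carried over. Once incorporated, EdU causes more DNA damage signaling, cell cycle arrest and death over subsequent divisions. A dose that suits a two-hour pulse, such as 50 mg/kg, can therefore harm embryos left until birth while the dam stays well. The intense labeling suggests there is room to reduce it, so do that before ordering more dams.

These are the causes to consider, in order:

1. The EdU exposure is too high. Even one injection above about 25 mg/kg can shrink rat litters, though the exact threshold is uncertain. Pilot single injections of 10 and 25 mg/kg, which should have little effect on litter size, and keep the lowest that labels clearly at your actual harvest age. Try 5 mg/kg if there is signal to spare. Drop repeat injections if possible.
2. The stock or calculation is wrong. Check the weighing, concentration and volume, and make a fresh solution. Equal masses also deliver about 20% more EdU molecules than BrdU.
3. The vehicle changed with the reagent. If you used a DMSO stock, switch to sterile saline or PBS at about 5 mg/ml, warming gently to dissolve it.
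4. Pups are being born weak or dead and then eaten, which could also reflect EdU exposure. Check quietly around delivery and look for milk bands.

The quickest check is to count uterine implantation scars in dams that have already delivered, when they are culled. Many more scars than pups establishes loss after implantation, while matching numbers mean the litters started small.

In the pilot, include a vehicle group and use two or three dams per condition if you can. Weigh them daily and examine the uteri at about E20. Resorptions or small fetuses with EdU alone implicate the compound, losses with vehicle too implicate the solution or injection, and full, healthy litters point to death around birth.

If no dose gives both normal litters and usable signal, return to your established BrdU protocol. Treat data from the affected litters cautiously and compare their brain size with controls, because the neurons you labeled are the cells most likely to have been damaged.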